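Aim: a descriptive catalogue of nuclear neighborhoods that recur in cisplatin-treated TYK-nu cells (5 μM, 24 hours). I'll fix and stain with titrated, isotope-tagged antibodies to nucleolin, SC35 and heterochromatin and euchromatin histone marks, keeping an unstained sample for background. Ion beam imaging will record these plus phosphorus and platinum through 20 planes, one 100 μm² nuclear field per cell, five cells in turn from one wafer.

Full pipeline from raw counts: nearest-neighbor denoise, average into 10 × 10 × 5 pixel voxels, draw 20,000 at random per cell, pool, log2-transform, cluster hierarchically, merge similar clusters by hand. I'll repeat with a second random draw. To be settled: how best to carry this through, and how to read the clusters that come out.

Pooling voxels without per-cell normalization raises the possibility that clusters will represent cells instead of structures. For that to dominate, offsets between cells must rival the contrasts between compartments. These cells share a wafer, a staining procedure and an instrument. As a rough estimate, staining variation or beam drift of 20 to 30% shifts values by about 0.3 to 0.4 log2 units, whereas nucleoli and speckles should differ from their surroundings severalfold in their markers, or roughly two to three units. Compartments also differ in combinations of markers, which a general brightness shift does not mimic. Structure should therefore set the main branches, although cell differences, particularly in platinum uptake, may split finer ones.

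Sparse counts are a second consideration, because a logarithm exaggerates differences near zero and platinum may be weak. Averaging 500 pixels per voxel reduces this considerably. A stated pseudocount handles zeros, and any split resting only on platinum should be checked against raw counts. The unstained sample gives antibody-channel background, but is a platinum blank only if it is also untreated.

The pipeline can proceed as planned, and should recover nucleolar, speckle, heterochromatic and euchromatic neighborhoods, along with mixed boundaries. Keep each voxel's cell identity and coordinates, exclude voxels outside the nucleus, and record the manual merges. Name clusters from their marker profiles, map them back onto the images, and tabulate each cell's contribution. Spatially coherent clusters found in several cells belong in the catalogue, while those confined to one cell remain provisional. Absence from one field may simply mean that the imaged volume missed a structure. The second draw tests sampling stability, and the per-cell table establishes recurrence. The result describes neighborhoods shared by these five treated cells, without implying that cisplatin created them.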